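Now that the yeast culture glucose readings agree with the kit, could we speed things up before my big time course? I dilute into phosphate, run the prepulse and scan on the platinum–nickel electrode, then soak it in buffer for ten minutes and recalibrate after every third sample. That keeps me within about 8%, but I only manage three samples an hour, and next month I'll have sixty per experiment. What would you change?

First, try replacing the soak with a 60 s hold at −0.2 V versus Ag/AgCl straight after each scan, then change the solution. The drift probably comes from gluconate bound to oxidized nickel, which a mildly negative hold helps release and the prepulse doesn't. Tune the potential on repeats of your highest standard, staying below 0 V, and recheck against the kit. If it stays steady, replace full recalibration with bracketing standards, and a reading should take about three minutes.

Otherwise, dilute into NaOH instead of phosphate and drop the prepulse. You are already diluting offline, and nickel is generally much steadier in real alkali. That should make 15 to 20 samples an hour realistic.

1. With either method, spin or filter each sample immediately, then freeze the supernatant, because yeast keep consuming glucose. You can then measure in batches.
2. Condition a spare electrode in 0.1 M NaOH, cycling from 0 to +0.65 V versus Ag/AgCl at 50 mV/s until the nickel peaks settle, usually within 20 to 50 cycles.
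3. Hold just beyond the nickel oxidation peak, typically +0.50 to +0.55 V. Read at a fixed time, around 30 s, with constant stirring, then rinse for 30 s in NaOH.
4. Dilute to roughly 0.1 to 1 mM, after checking linearity. For 2% glucose medium, start at 1:200. Add the alkali just before measuring, because glucose degrades in it.
5. Calibrate with five standards in equally diluted glucose-free medium. Randomize the samples and run a check standard every five, stretching to ten if stable. Recalibrate when it moves by more than 5%.

The main risk with NaOH is selectivity. Nickel also oxidizes ethanol, glycerol and amino acids, so your agreement with the kit may not carry over. Before next month, compare a dozen samples spanning early to late culture, test an ethanol blank at your highest expected level, and run twenty repeats of one standard. Late samples matter most, since glucose is low and ethanol high.

If you must keep the neutral method and the hold isn't enough, dilute further and try soaks of one, two and five minutes. Rotating three separately calibrated electrodes also lets two recover while one measures.

If you only need the glucose numbers, run the kit in 96-well plates. Sixty samples in duplicate take about two hours, so keep spare aliquots as your fallback.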